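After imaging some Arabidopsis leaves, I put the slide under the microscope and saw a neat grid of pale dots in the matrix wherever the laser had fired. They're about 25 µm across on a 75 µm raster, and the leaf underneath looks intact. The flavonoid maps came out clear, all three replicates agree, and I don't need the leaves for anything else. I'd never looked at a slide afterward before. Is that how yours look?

Yes, that's how a slide normally looks after a good MALDI imaging run. Each pale dot is where the laser removed matrix, and the leaf looks intact because the matrix absorbs most of the energy. Marks of 25 µm on a 75 µm raster mean that each pixel sampled fresh material without overlapping its neighbors. With clear flavonoid maps and three agreeing replicates, there's nothing to change.

Take a photograph with a scale bar before you discard the slide. It records the ablation diameter for your methods, and the grid helps you align the ion maps with veins and other leaf features.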